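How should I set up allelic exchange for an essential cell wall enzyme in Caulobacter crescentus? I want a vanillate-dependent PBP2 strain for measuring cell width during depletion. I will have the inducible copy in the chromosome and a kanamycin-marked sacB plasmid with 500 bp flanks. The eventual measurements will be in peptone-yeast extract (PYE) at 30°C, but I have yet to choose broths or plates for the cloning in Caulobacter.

Choose those separately from your assay conditions, because you are changing the control of something that holds the cell together. Expression that is good enough for an undisturbed culture may fall short when cells must also recover from transformation and grow under selection. An otherwise harmless environment can then remove the very cells you want.

In your case, the wall bears the turgor pressure, and PYE offers little osmotic support. If new mutants are fragile, you would recover mostly wild type and might decide that the vanillate promoter cannot cover this gene.

I don't know that PBP2 has this problem. The reason to check is OpgH, the periplasmic glucan synthase, whose depletion strains should be built in M2G minimal medium with inducer. Making them in PYE can fail, probably because of its low osmolarity, yet the completed strains look normal in PYE with vanillate.

Carry out your exchange in both media at once. For the M2G version, include 0.5 mM vanillate and avoid PYE at every stage, even the short recovery after electroporation. Expect three to five days for each plating. Don't assume that salted PYE will do instead, as it hasn't been validated. Screen about 24 sucrose-resistant, kanamycin-sensitive colonies from each, and if PYE gives nothing, put your effort into the M2G colonies.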